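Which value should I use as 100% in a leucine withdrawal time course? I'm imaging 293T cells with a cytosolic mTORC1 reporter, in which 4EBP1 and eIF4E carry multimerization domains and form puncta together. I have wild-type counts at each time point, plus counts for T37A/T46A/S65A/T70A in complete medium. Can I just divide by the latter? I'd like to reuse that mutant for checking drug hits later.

That denominator will probably inflate your percentages. Your mutant forms still more puncta upon mTORC1 inhibition, so it also risks falsely flagging good drug hits. For constitutive puncta, mutate every remaining 4EBP1 serine and threonine to alanine. Changing RAIP (13–16) to four alanines works too, with less validation behind it.

Reports are mixed, so verify this locally. Expose your current and replacement constructs to vehicle or Torin1, starting at 50 nM for 12 hours and adjusting until wild type responds well. At comparable expression, normalize to the construct that stays equally high either way.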